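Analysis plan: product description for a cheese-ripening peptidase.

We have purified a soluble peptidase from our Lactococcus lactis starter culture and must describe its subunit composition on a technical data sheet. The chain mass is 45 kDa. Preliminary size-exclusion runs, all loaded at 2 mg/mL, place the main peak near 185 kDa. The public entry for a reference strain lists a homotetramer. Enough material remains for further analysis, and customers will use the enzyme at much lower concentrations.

Ordinarily, a mass ratio near four and a matching annotation would close the question, but both can mislead together. Columns respond to shape and dilute their samples, so a compact or loosely associated hexamer can elute at a tetramer's position. The annotation also describes another strain. We will proceed as follows.

1. Sequence. We will sequence our strain's gene and list all differences from the reference, flagging cysteines. A single gain or loss can alter assembly, although we cannot assume it does here.

2. Redox state. We will compare reducing and non-reducing SDS-PAGE. Any reducible 90 kDa band will trigger paired native measurements with and without DTT, since covalent dimers may assemble further.

3. Primary measurement. Stoichiometry will be assigned from the masses of individual species, with 90, 180 and 270 kDa among the candidates. We will use mass photometry near 100 nM in product buffer and native mass spectrometry at 0.2, 2 and 20 µM in ammonium acetate. Spectral abundances will be treated as relative. Monomer counts by photometry will be interpreted cautiously because they lie near its lower mass limit.

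4. Dilution. Samples will be read immediately and an hour after dilution, including at the customers' concentration where measurable. Changing proportions will be interpreted as equilibration, and fixed mixtures as possible covalent or kinetic trapping. Any monomer–dimer equilibrium will be fitted with Kd = [monomer]²/[dimer].

5. Supporting evidence. Light scattering averages will not override resolved masses. Any X-ray scattering curve will be fitted in full as a mixture that allows non-crystallographic assemblies. AlphaFold Multimer will only propose candidates, because it can miss hexamers and cysteine effects.

6. Decision. We will require agreement between methods at comparable concentrations. The sheet will list each species with concentration, buffer, redox state and sequence variant, and our direct measurements will take precedence over the annotation. If only column data are usable, it will state "apparent mass 185 kDa, stoichiometry provisional".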